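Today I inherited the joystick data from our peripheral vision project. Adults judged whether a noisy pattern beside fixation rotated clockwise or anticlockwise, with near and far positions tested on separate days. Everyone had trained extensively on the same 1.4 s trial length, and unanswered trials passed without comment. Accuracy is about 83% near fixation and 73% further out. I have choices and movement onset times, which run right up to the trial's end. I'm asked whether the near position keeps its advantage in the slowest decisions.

My first impulse is to fit constant diffusion bounds and chop the predictions at 1.4 s. But these people had learned the trial length, and that alone can make them commit on less and less evidence. I should expect both positions to descend to around chance, with the near one dropping further and almost nothing left unanswered. The chopped model could put the endpoint some 20 points too high and suggest an advantage that has actually vanished.

I'll begin by tallying omissions by person and position. Then, taking movement onset as RT, I'll fit trial-level correctness with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Holding b1 ≥ 0 accommodates premature flicks of the stick. I'll try a grid of values for a and keep the one with the smallest squared error.

The numbers I want are the fitted accuracies at 1.4 s, with group confidence intervals. A final bin would blend in earlier, better decisions.

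A downward slope won't convince me, because variable drift gives that too. I need steepness, an endpoint near 50% and scarce omissions all at once. Drift variability large enough to approach chance would leave too many trials unfinished.

Next I'll compare fixed bounds with a model adding one shared, rising urgency signal to both accumulators, allowing variable drift in each. I'll estimate the signal's offset and shape, since people needn't follow an optimal last-second surge. Alongside BIC I'll inspect predicted omissions and late accuracy, as the likelihood barely notices those few trials.

Published findings are inconsistent, and my endpoint is partly extrapolated. So I'll confirm that the RT tail is smooth and put simulated fixed-bound trials through the same regression. If those also land at chance, my estimate can't settle the question.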